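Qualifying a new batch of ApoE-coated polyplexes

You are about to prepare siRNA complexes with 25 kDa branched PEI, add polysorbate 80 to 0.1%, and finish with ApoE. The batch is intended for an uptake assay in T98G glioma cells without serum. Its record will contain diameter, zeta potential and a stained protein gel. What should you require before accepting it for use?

Expect this batch to look acceptable and fail on cells. Size and charge stay close to normal and the ApoE band gets stronger, but uptake is no higher than with free siRNA.

The cause is the polysorbate, which blocks uptake even when ApoE is absent. Lowering its concentration destabilizes PEI complexes in buffer.

To correct the preparation, make it without surfactant. Use seven protonatable amines per phosphate in 10 mM HEPES, pH 7.2, and allow 30 minutes for assembly. Then supply ApoE at 12.5 µg/mL for one hour at room temperature.

To verify it, load each well of a 24-well plate with complexes holding 50 pmol of labelled siRNA. After 24 serum-free hours, quench with trypan blue and read by flow cytometry beside free-siRNA and uncoated controls. ApoE should add only about 15% to uptake. Check silencing against scrambled siRNA, but expect no clear knockdown from PEI under these conditions.

Accept the coated batch only if it exceeds the uncoated control on the cellular readout you need.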